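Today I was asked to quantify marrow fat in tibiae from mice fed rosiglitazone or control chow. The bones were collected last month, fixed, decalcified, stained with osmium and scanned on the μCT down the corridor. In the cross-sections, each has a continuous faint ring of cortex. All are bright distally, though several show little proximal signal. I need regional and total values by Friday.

Thresholding every bone is the standard approach, and its weakness is that escaped marrow reads as low fat. That matters when the proximal cortex ruptures, as it can after years of storage and air transport. These bones were processed promptly on site and their walls are continuous, so the problem is absent. Sparse proximal fat can be perfectly natural.

I will include them all, use one threshold, and divide the regions at the tibia-fibula junction. Voxel count times voxel volume gives fat volume, which I will also report as a percentage of marrow volume.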